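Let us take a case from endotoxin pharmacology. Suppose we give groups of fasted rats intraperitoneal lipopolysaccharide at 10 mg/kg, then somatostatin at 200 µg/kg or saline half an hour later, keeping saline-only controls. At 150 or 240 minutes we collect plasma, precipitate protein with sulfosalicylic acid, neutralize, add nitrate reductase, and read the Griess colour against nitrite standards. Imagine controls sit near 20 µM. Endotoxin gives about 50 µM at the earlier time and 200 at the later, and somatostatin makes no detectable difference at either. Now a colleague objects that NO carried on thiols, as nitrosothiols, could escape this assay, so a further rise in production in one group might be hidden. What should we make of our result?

The detail to notice is the sulfosalicylic acid step. Much of the nitrosothiol in plasma is carried on albumin, so we discard it with the pellet, and our colleague is right that this NO goes uncounted.

How much could that be? Plasma nitrosothiols are usually in the nanomolar range, reaching perhaps a few micromolar in endotoxaemia. Our signal rises above control by about 30 µM at 150 minutes and 180 µM at 240. Even if we allow a generous 5 µM, we miss only about 3% of the later rise, and at either time the amount is comparable to or smaller than the scatter we would expect between rats. Nor are nitrosothiols a permanent store. They turn over, and their NO ends up largely as nitrite and nitrate, which we measure together thanks to the reductase. To hide a substantial increase, somatostatin would have to divert tens of micromolar into a pool that normally holds a small fraction of that, while leaving the main products unchanged. We have no reason to expect this.

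We can therefore keep our result. Endotoxin raises plasma nitrite plus nitrate about 2.5-fold at 150 minutes and tenfold at 240, as we would expect from the delayed induction of NO synthase. Somatostatin, at 200 µg/kg given half an hour afterwards, has no detectable effect on this index of NO production at either time.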